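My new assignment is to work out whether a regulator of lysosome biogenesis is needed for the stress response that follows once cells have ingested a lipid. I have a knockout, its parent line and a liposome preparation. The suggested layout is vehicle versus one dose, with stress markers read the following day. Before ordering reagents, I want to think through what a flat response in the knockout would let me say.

The concentration in the dish doesn't fix the amount in the cell. Fed fibroblasts missing both TFEB and TFE3 can build up less dextran than normal, and their cholesterol can stay flat on oxidized cholesteryl ester liposomes. Their lack of lysosomal damage suggests a delivery failure. Different groups get different uptake results, and my line and lipid may follow another pattern, so I have to look for myself.

The essential addition is a set of sister wells for assaying the lipid when I read the markers. For each line, load is treated content minus vehicle content, both per milligram of protein. I'll include dextran for context, but a general tracer can't stand in for my cargo.

With similar loads, the single dose stands. With less in the knockout, I'll cross several doses with several times, going higher for that line and matching the vehicles, then plot stress against load. If the ranges never meet, I'll try another means of delivery. I'll credit the regulator with a downstream role only if the responses separate where the loads are alike.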